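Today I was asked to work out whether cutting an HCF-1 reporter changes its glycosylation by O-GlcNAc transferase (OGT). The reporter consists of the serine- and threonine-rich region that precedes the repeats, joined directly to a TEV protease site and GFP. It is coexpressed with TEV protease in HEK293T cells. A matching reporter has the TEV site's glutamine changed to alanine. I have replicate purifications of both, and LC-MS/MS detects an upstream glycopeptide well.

I should consider whether the point mutant is a fair control. Cleavage-site substitutions cause trouble when the modifying enzyme is also the one cutting. In a native HCF-1 repeat, replacing the glutamate leaves OGT docked tightly on something it cannot cleave, which probably explains the reduced glycosylation upstream. That calls for a docking mutant and a repeat deletion.

This reporter contains no repeat, however, and TEV protease makes the cut. Changing the TEV site gives OGT nothing new to hold on to, so the ordinary comparison is right.

I will check by blot that the normal reporter is cut, the mutant is intact and their expression is comparable. Then I will digest the preparations identically and quantify the same upstream peptide, dividing each glycoform's signal by the combined signal of every form, including the sugar-free one. If the distributions differ by more than my replicates do, I will report that cutting affects glycosylation of this reporter. If they overlap, I will report no detectable effect at that peptide.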